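A hasty reader would call a donor's B cells highly responsive to the cytokine IL-13 because their signalling protein STAT6 is promptly phosphorylated. Yet some donors make much of a shortened receptor that fires this signal while suppressing later responses. Ranking them takes a downstream output, measured the next day.

Modellers can be similarly misled by urea parameters from the generator LigParGen. An energy-minimized crystal has respectable dimensions, but simulated at room temperature it collapses into disorder, probably because the charges are too strong. In both cases, the preliminary test asks less than the real task does.

Consider a request to our strain facility.

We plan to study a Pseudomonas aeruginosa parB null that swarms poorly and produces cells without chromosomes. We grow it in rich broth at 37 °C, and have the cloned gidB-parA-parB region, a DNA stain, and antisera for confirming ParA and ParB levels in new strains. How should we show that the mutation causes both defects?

Approving a strain by its protein levels would also mean trusting the easier test. Bands on a blot, like phosphorylated STAT6 or good crystal dimensions, can be present when the demanding job goes undone. You could take a strain for rescued, then blame its remaining defects on another mutation.

Here, changing the readout is only part of the remedy, because the construction matters too. A single-crossover integrant can show normal-looking ParA and ParB and remain defective in both segregation and motility. The evidence is limited and the reason unknown.

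Make restoration of the native locus your primary test. Use an exchange vector carrying sacB, select the second crossover, and confirm by PCR and sequencing that vector, duplication and mutant allele are gone. Compare wild type, mutant, integrant and revertant in the same medium and growth phase. Count at least 5,000 cells to support full rescue of segregation, and score swimming and swarming separately.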